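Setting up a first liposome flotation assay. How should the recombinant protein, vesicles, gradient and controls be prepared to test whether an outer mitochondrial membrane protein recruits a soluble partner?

Anchor the membrane protein's cytosolic domain to liposomes and test whether the partner floats with them.

- Gel filter both proteins, remove the partner's His tag, and preclear at 100,000 g.
- Extrude PC/PE/PI/DGS-NTA(Ni)/rhodamine-PE (55:29.8:10:5:0.2) at 100 nm in HEPES with 150 mM KCl, without EDTA.
- Incubate 1 mM lipid with 1 µM of each protein for 30 minutes, placing the His tag where the anchor was.
- Adjust 150 µl to 30% sucrose (250 µl), then overlay 200 µl of 25% sucrose and 50 µl buffer. Spin at 240,000 g for an hour.
- Omit the anchored protein and liposomes in separate controls, and include an unrelated His-tagged protein.

Compare top, middle and bottom fractions by SDS-PAGE, normalising to rhodamine recovery. If the transmembrane segment might contribute, reconstitute full-length protein instead.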